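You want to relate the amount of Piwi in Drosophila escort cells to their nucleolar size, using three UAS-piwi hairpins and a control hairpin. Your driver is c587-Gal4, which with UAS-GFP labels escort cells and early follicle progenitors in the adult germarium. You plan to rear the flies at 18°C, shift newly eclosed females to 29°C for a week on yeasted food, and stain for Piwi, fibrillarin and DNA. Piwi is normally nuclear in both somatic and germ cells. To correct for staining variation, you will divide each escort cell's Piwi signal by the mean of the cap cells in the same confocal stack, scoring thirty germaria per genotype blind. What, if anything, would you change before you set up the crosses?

The measurement is a ratio, so I need the cap cells to keep the same Piwi in every genotype. They are attractive as a reference because they are somatic, easy to recognise and close to the escort cells. The adult GFP pattern also suggests that the driver spares them.

But that pattern only tells me where Gal4 is active now. Cap cells and escort cells arise from the same pool of intermingled somatic cells in the larval ovary, where c587 is broadly active. Rearing at 18°C weakens Gal4 without switching it off, so the hairpins could act in cap cell precursors. Cap cells then stop dividing, and loaded silencing complexes might persist after GFP has faded. I can't assume that a week of adulthood restores their Piwi.

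If it doesn't, the denominator falls along with the numerator. Knockdown would look weaker than it is, by a different amount for each hairpin, distorting the very relationship I want to measure. Early depletion could also alter how the niche forms.

Other worries seem smaller. Three hairpins make a shared off-target effect unlikely, and the control hairpin experiences the same heat and diet, both of which could affect nucleoli. Blind scoring of thirty germaria is reasonable, provided the germarium is my unit of analysis. Incomplete knockdown is tolerable because I am measuring Piwi cell by cell.

Germ cells lie outside the driver's lineage, which makes them a safer reference. Their Piwi varies with stage, and escort cell defects can block differentiation, so averaging all of them would mislead. The stem cells touching the cap offer a comparable population at a similar depth.

I would therefore normalise to those germline stem cells and otherwise keep the design, with two precautions. I would add tub-Gal80ts to the driver stock to confine knockdown to adults, and confirm in the first batch, stained in parallel and imaged at fixed settings, that raw stem cell Piwi is similar across genotypes. Cap cell depletion is only a risk I have inferred, but I am fairly confident it is serious enough to justify changing before crossing.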